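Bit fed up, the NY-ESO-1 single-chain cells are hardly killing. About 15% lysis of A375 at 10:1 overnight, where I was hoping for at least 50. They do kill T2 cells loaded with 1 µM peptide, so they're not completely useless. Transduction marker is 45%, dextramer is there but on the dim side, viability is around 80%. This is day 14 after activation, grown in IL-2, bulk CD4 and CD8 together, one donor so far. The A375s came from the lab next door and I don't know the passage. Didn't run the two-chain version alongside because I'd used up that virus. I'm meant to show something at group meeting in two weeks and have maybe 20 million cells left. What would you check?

My best bet is too little functional receptor to see natural antigen levels. T2 cells with 1 µM peptide display far more antigen than A375, so weak cells can pass that test, and your dim dextramer fits. I'd check these, likeliest first:

- Avidity may be low. Titrate peptide on T2 from 1 µM to 1 pM in tenfold steps. Needing much over 10 nM for half-maximal killing points to the receptor. If your format needs a separate Cα, check it's coexpressed. Longer term, try a stabilising Vα-linker disulfide or endogenous TCR knockout.
- You have fewer killers than you think. At 45% transduction and perhaps half CD8, 10:1 is nearer 2:1. Stain for CD8, marker and dextramer together, then enrich CD8 cells and dose by transduced count.
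- The A375s may present poorly. Stain for HLA-A2, check NY-ESO-1 by qPCR and test for mycoplasma. Ask for an authenticated early vial now.
- The T cells may be past their best, as receptor expression often falls by day 14. Feed them and remove dead cells, and use the next batch around days 9 to 11.

The quickest discriminator is one plate of untreated, peptide-pulsed and IFN-γ-pretreated A375 (about 200 U/mL for 48 hours, then washed). Use 5,000 targets per well at 30:1, 10:1 and 3:1, with mock T cells if available, and read at 24 and 48 hours. Save supernatants for IFN-γ.

If pulsing rescues killing, the limit is antigen level or avidity, and the T2 titration helps separate them. Rescue by IFN-γ suggests presentation is limiting. If even pulsed A375 survive, suspect HLA-A2 loss, resistance or the readout.

That plus the titration should take about 10 million cells, so freeze the rest. Start two-chain virus today for a comparison in a second donor, though it may miss the meeting. The titration and A375 panel will make a good talk either way.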